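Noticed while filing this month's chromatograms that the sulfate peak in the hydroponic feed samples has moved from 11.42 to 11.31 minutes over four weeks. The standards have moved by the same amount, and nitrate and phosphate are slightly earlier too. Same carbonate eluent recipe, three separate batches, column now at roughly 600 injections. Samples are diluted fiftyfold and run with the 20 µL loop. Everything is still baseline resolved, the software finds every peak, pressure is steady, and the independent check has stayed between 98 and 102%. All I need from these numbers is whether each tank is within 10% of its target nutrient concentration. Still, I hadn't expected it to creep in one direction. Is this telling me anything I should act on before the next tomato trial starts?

No, there is nothing here to act on, and you can start the trial as planned. A shift of 0.11 minutes is about 1%, and the standards have moved with the samples. With baseline resolution and an independent check at 98–102%, your results are comfortably good enough for a 10% decision.

A slow creep in one direction is what normal column ageing looks like. The column gradually loses a little capacity with use, so peaks come out earlier, and doubly charged ions such as sulfate tend to show it most. Small differences in eluent batches or room temperature can add to it.

Your ordinary routine is enough:

1. Note the sulfate retention time when you file each month's results, so that any change of pace stands out.
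2. Update the expected retention times when you recalibrate, which keeps the peaks centred in their identification windows.
3. Look again only if the drift speeds up markedly, neighbouring peaks stop reaching baseline or the check leaves its limits. In that case, try fresh eluent first, then a new guard column, and then the manufacturer's column cleaning procedure.

If the trial runs for months, a spare guard column in the drawer is handy, but there is no reason to fit it now.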